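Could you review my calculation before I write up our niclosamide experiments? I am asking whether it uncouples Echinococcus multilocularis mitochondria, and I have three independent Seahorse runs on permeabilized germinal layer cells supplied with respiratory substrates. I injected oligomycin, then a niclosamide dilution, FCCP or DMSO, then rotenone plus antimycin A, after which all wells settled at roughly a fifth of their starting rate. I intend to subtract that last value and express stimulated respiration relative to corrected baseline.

Your calculation is suitable. Subtraction becomes misleading when the inhibitors fail to reduce oxygen consumption, which one laboratory has observed in intact germinal layer cells. In that case the corrected baseline approaches zero and ratios become unstable. Your permeabilized cells drop to a clear plateau, so you have a usable estimate of the residual rate.

Average the stable final readings in each well, and calculate (rate after test injection − final plateau) / (baseline rate − final plateau). Apply the same formula to the FCCP and DMSO wells, and make comparisons within each plate. Average replicate wells before summarizing the three runs.

Plot the result against niclosamide concentration, and give both the peak and the concentration at which it occurs. Keep the higher concentrations on the plot, since excess uncoupler can depress respiration. State in your methods that the cells were permeabilized, and list the substrates.

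To support the mechanism, measure membrane potential with TMRE under matching conditions. Faster oxygen consumption in the presence of oligomycin, together with depolarization, would support uncoupling.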